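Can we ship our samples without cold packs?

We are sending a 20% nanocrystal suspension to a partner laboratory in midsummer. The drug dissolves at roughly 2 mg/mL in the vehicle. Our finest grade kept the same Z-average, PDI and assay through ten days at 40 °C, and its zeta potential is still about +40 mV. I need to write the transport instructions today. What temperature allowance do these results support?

A concentrated nanosuspension can grow micron-sized needles while all those values remain acceptable. Sparse crystals escape light-scattering samples, assay counts them as drug, and charge does not stop dissolution. Fine particles feed the growth and heat speeds it, so your finest grade may travel worst.

You cannot justify an allowance yet. Put redispersed, undiluted material under a microscope at 200× and 500×, comparing fresh suspension with the heated sample. Needles longer than 2 µm mean rejection, regardless of Z-average. Until you have looked, report only that mean size changed little and crystal growth was not assessed.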